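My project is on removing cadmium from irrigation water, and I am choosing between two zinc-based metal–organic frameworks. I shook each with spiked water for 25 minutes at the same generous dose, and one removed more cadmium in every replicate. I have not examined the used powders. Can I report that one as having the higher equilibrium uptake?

Not yet, because the ranking could reverse. Frameworks that transform in water can release metal they initially captured, whatever the replicate agreement and even at generous doses. ZIF-8 can lose a fifth or so of its early copper uptake, though laboratories disagree, and your materials need their own check. Follow both from five minutes to 24 hours, sampling densely early and filtering promptly. Watch for cadmium returning to solution. Rank them where several late points agree, using uptake = (initial concentration − plateau concentration) × volume/initial sorbent mass.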